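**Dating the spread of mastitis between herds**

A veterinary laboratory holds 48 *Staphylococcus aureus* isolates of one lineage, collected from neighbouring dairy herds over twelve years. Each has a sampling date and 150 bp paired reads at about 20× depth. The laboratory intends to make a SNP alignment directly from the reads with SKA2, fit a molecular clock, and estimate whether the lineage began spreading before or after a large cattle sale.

A clock analysis inherits any losses in its alignment. SKA2 normally discards k-mers seen fewer than five times, and at 20× many real ones fall short. Because a site must survive in most isolates, expect a default alignment to lack over half its SNPs. Branches shorten, the fitted rate falls, and dates become unreliable.

Set the count threshold before dating anything.

1. Run `ska cov` at the intended k, including the shallowest isolates.
2. Inspect the fitted histogram. The suggested cutoff guards against errors, while the trough between the error and coverage peaks keeps more real variants. Expect to choose about 3.
3. Run `ska build` on the reads with that `--min-count`.
4. Compare `ska nk` totals with genome size. Too few split k-mers suggest dropout, and too many suggest errors or contamination.
5. Repeat the alignment and dating at neighbouring thresholds, and report depth and threshold.

Roughly a tenth of SNPs may remain missing. These loss estimates rest on simulation, so if the date shifts across the sale, check by read mapping or sequence deeper.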